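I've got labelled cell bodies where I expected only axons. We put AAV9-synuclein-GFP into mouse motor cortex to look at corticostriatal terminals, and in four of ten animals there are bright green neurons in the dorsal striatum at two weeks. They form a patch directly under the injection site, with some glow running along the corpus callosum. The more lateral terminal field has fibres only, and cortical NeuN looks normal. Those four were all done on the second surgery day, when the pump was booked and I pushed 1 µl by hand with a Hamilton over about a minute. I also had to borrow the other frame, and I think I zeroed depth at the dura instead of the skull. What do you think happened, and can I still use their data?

You almost certainly put virus directly into the striatum. Zeroing at the dura with skull-based coordinates puts the tip roughly 0.2 to 0.3 mm too deep, and 1 µl in a minute can force virus into and along the callosum. AAV9 can cross synapses at high titre, but that should label cells throughout the terminal field and on both surgery days.

To confirm, follow the needle track through serial sections. A tip in or near the white matter, with labelled cells thinning out away from it, settles the matter. Green glia in the patch would also support leakage.

What you can keep depends on the readout:

- Exclude all four from striatal terminal measurements, biochemistry, behaviour and any claim about spread. Transduced striatal neurons have local collaterals, so green puncta are no longer necessarily cortical.
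- The lateral field may serve for descriptive images, ideally with VGLUT1 to support terminal identity, but keep it separate because the dose and layers hit will differ.
- Use the other six for the main analysis, after applying the same placement criteria, and report the exclusions.

For replacements, inject 200 to 300 nl at 50 to 100 nl/min through a glass pipette, about 0.7 to 0.8 mm below the dura, and wait five to ten minutes before withdrawing. A dye injection will quickly check any borrowed frame.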